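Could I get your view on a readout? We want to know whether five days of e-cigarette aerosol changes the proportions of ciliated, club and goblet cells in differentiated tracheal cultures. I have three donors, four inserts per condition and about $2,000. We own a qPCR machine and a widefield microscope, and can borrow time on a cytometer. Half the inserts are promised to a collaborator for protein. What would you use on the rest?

I'd use whole-mount immunofluorescence and count cells on your widefield. It measures proportions directly, whereas qPCR can't distinguish more goblet cells from more mucin transcript per cell. Flow counts more cells, but dissociation can skew the mix, and you have few inserts to optimize on.

Assuming you have two inserts left per donor and condition, I'd stain both. Rinse off mucus gently with warm PBS, fix in 4% PFA for 15 to 20 minutes, permeabilize in 0.2% Triton for 15 minutes and block for an hour. Cut out and halve each membrane. Stain one half for acetylated tubulin and FOXJ1, since aerosol could damage cilia without removing the cells, and the other for SCGB1A1 and MUC5AC. Use different host species within each pair, incubate overnight at 4°C, and add phalloidin and DAPI with the secondaries. Small vials should roughly fit your budget, but titrate on spare cultures first.

Mount cells facing the coverslip and take short z-stacks at 40x in eight to ten preselected fields per half. Count at least 1,000 cells blind, using the phalloidin outlines as your denominator, and report the result as a percentage of surface cells. Score SCGB1A1 and MUC5AC double positives separately, since club cells may be turning into goblet cells. Record cell density too, because losing one type inflates the others.

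Average the inserts and plot each donor's exposed value against its matched air control. With an n of three, only large, consistent shifts will be convincing. Harvest everything at the same interval after the last exposure, ideally the next day, because freshly emptied goblet cells are easy to miss.

If widefield haze defeats counting, paraffin sections give cleaner images and include basal cells, so keep a fixed strip from each insert. I'd choose flow only if someone nearby already has a working airway panel. Ask your collaborator to run MUC5AC and SCGB1A1 on their samples for an independent check.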